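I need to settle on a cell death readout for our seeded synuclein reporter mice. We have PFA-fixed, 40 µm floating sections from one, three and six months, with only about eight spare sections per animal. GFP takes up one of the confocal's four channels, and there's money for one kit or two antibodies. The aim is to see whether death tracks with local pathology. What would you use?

I'd buy two antibodies, NeuN and pS129, and measure neuron loss. Dying cells are cleared quickly, so TUNEL or cleaved caspase-3 would probably catch too few in eight sections, whereas loss accumulates.

1. Choose different hosts, such as guinea pig NeuN and rabbit pS129, to suit secondaries you already have. Use red and far-red alongside DAPI and GFP.
2. Use one section to check staining, starting around 1:1,000 in 0.3% Triton for 48 hours at 4°C, and confirm that it penetrates the full depth.
3. Stain six anatomically matched sections per animal, mixing time points in each batch, and keep one spare.
4. Count NeuN cells blind in confocal stacks. Record cortical thickness or regional area too, since shrinkage can hide loss.
5. In the same regions, identify inclusions by intense, compact GFP, then score pS129, NeuN and pyknotic nuclei. In A53T synuclein-GFP mice, a few inclusions lack pS129 and often sit in dying cells, so requiring it can undercount death. Check whether your line does this.
6. Compare with age-matched controls if available, treating the animal as the replicate. The opposite hemisphere is a weaker control because pathology spreads.

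Also compare early regional pathology with six-month loss, because inclusions disappear when their neurons die. Late inclusions may be mostly in astrocytes, which survive much longer, so report neuronal and non-neuronal burden separately. Stressed neurons can lose NeuN, so check that DAPI counts of large neuronal nuclei fall too.

If you already have pS129, spend the second purchase on GFAP to identify those astrocytes on alternate sections, Iba1 for microglia, or tyrosine hydroxylase if the nigra is your focus. Choose TUNEL only if you specifically need evidence of ongoing death.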